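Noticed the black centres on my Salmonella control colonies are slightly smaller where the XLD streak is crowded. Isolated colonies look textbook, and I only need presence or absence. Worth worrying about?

No, that's normal. The black centre is iron sulphide, formed from the hydrogen sulphide the colonies produce. Crowded colonies are smaller and compete for nutrients, and local acid from xylose fermentation can suppress blackening. Your isolated colonies are the ones to judge by, and they show that the medium and control are working.

Carry on reading at your method's usual time, typically about 24 hours, and confirm suspect colonies as usual. If a sample plate is ever too crowded to give isolated colonies, restreak it before calling it negative, since heavy growth can hide the black centres.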